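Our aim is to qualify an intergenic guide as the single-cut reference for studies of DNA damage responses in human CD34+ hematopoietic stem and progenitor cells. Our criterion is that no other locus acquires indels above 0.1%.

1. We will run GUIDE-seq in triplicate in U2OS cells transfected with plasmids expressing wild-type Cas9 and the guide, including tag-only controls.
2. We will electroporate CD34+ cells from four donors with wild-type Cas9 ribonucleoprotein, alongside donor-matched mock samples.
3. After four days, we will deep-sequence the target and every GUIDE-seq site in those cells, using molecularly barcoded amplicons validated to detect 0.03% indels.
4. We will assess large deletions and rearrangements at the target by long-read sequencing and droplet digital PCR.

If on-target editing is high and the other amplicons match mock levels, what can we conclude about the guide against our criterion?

The criterion covers every other locus in the genome, while step 3 measures only the loci that step 1 nominates. So I need to ask whether a site could exceed 0.1% in CD34+ cells without ever reaching that list.

I see little wrong with the measurement itself. Barcoded amplicons validated to 0.03% leave room below the limit, and matched mocks account for background errors and inherited indels. High on-target editing would rule out failed delivery, and four days should allow most cutting and repair to finish. Step 4 addresses large changes that short amplicons miss, though only those involving the target.

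The choice of U2OS partly reassures me. Plasmid expression exposes the genome to Cas9 for longer than a ribonucleoprotein pulse does, so I'd expect it to reveal the strong off-target sites, along with some that are never edited in progenitors. However, GUIDE-seq needs a break to capture a tag, and rare events near 0.1% can escape sampling. Triplicates reduce that risk, but all three share the same chromatin and genome. A site that is closed in U2OS and open in progenitors could be missed each time. A site created by a donor's variant, such as a new PAM, might not exist in U2OS at all. Deeper sequencing of the listed amplicons cannot recover either kind.

That matters for a single-cut reference, since any extra cutting would contribute to the damage response being attributed to one locus. I think a clean result would make the guide likely to be very specific, but I'm sure it would not establish the criterion as written. It would show that no site nominated in U2OS acquired indels above 0.1% in these four donors under these conditions.

Before qualifying the guide, I would add one independent search, digesting the donors' purified DNA with Cas9 in an assay such as CHANGE-seq, which needs neither accessible chromatin nor cellular tag capture. I would carry those sites into step 3 and, if they also match mock, accept the guide with the claim worded as no indels above 0.1% at any site nominated by either method.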